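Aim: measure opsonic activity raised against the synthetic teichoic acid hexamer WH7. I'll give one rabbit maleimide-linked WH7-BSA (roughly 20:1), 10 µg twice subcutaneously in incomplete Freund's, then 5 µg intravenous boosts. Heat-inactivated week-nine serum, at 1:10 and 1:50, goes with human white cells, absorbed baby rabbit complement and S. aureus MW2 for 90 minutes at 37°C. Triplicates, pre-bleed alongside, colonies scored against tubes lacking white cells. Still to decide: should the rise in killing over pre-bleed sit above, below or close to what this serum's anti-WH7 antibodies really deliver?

The rise over pre-bleed includes every change in the serum that affects killing, so the question is whether anything besides anti-WH7 contributes appreciably. Antibodies to the hexamer have a plausible target in the polyglycerophosphate backbone of staphylococcal lipoteichoic acid. Heat inactivation and a common absorbed complement source remove complement differences between bleeds, while serum-matched tubes lacking white cells largely account for agglutination.

The rabbit will also make antibodies to BSA and probably the maleimide linker. To inflate killing, these would have to coat MW2, which makes neither structure. They could depress killing by forming complement-consuming immune complexes, but that requires bovine albumin in the assay. None is specified, and keeping BSA and fetal bovine serum out of the buffer avoids it.

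Unrelated antistaphylococcal antibodies are another possibility. Rabbits often carry some, but the pre-bleed measures that background. It would have to rise substantially over nine weeks to mimic a vaccine response, or already cause heavy killing to hide one. Incomplete Freund's contains no mycobacteria, and a synthetic antigen brings no co-purified bacterial proteins, so the immunisation gives little reason for such a rise. Incidental exposure remains possible, but is a less likely source of new activity than repeated conjugate boosts. A high starting background would be visible directly, with 1:50 offering more headroom than 1:10.

The rise should therefore sit close to what the induced anti-WH7 antibodies deliver under these conditions, read at a dilution where killing is not saturated. Preincubating the serum with free WH7 would confirm the attribution, and should return killing towards the pre-bleed level.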